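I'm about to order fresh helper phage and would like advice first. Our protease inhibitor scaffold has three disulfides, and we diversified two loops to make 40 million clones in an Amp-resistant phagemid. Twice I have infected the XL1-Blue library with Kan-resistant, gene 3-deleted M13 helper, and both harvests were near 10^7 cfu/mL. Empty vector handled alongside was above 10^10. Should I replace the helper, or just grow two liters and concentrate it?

Your vector control shows that the helper works, and concentrating a poor harvest cannot restore variants that were never packaged. Change the producer cells instead. XL1-Blue has F pili, which may let phagemids encoding harmful variants spread through the culture. That mechanism remains a hypothesis, and experience with the remedy covers few scaffolds.

You can test for suppression by mixing parent-scaffold and library cultures one to one and superinfecting them beside each culture alone. If the library merely produces little, the mixture should give about half the parent's yield. Much less means it is also holding back healthy producers.

The essential change is to electroporate library DNA into an F-negative host that already holds the helper as a plasmid. Make that host by transforming DH5alpha with helper DNA and preparing electrocompetent cells from a kanamycin-resistant colony. Purify the library plasmids from your original XL1-Blue stock, grown without helper.

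Aim for 120 million transformants. For evenly represented clones, coverage is 1 − exp(−transformants/clones), which comes to about 95%. After recovery, add ampicillin to 50 µg/mL and kanamycin to 70 µg/mL, and shake overnight in a non-baffled flask at 32°C, which tends to yield better than 37°C.

Spin out the cells and titer on TG1, looking for 10^10 to 10^11 cfu/mL on ampicillin and over 1,000-fold fewer on kanamycin, which counts packaged helper. Titer times volume divided by clone number gives your representation, so 2 mL supplies 500 to 5,000 copies each. Buffer and block that supernatant for panning, omitting PEG to limit the risk of aggregates.

Compare sequences before and after packaging for losses, and verify display, since abundant particles need not carry folded protein. After every selection, infect TG1 with the eluate, extract the plasmids and electroporate them into the helper-carrying DH5alpha again.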